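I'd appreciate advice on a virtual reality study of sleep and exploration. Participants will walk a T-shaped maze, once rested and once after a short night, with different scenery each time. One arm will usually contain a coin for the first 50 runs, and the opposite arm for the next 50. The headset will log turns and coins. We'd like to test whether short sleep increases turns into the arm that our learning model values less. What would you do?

Most people would discard the early post-switch runs, or fit separate learning rates for wins and misses. Neither removes the ambiguity. After the values cross, taking the familiar turn counts as exploration even when it is automatic.

Instead, measure the sleep effect both where performance levels off before the switch and towards the finish. If tired participants show much the same excess in both, that favours random responding. If it only comes later, as repeated familiar turns, fit habit and slower relearning as rivals.

Start by trying a running average of turns, H, for each arm. From zero, update H ← (1 − η)H + ηc, scoring c as 1 when entered and 0 otherwise, and estimate η. Predict the familiar turn with logistic(β × value gap + κ × H gap), both gaps being familiar minus opposite. See whether sleep changes κ, β or learning rate.

How well these two steps work is still unknown, so run them on simulated walkers who differ only in habit, randomness or learning speed. Unless you recover those differences, publish a "lower-value choice rate" together with the explanations still in contention.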